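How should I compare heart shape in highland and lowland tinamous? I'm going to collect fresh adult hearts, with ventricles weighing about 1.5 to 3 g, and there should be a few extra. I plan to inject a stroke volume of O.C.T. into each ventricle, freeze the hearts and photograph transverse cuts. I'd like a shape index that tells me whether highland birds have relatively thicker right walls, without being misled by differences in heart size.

Use wall thickness divided by the section's equivalent diameter, but halve your injection first. A whole predicted stroke volume sounds physiological, yet bench experience says to expect it to rupture the right ventricular wall at freezing. You would lose the very wall your index depends on. In adult tinamous of this size, half that volume leaves the chambers well defined and both walls measurable.

1. Rinse each heart in 0.9% NaCl. Arrest it in diastole in cold 40 mM NaCl, 100 mM KCl, 2 mM CaCl₂, 1.8 mM K₂HPO₄ and 10.1 mM Na₂HPO₄, pH 7.4.
2. Within six hours of death, trim off the atria, outflow tract and fat. Blot and weigh to 0.01 g.
3. Predict stroke volume in millilitres as 0.175 × M^1.05, with M in grams. Put half of that into each ventricle. A 2.5 g heart takes about 0.23 mL per side.
4. Align the heart on its long axis so the cuts won't be oblique, and freeze it.
5. Cut transversely in 500 micrometre steps, taking calibrated photographs on the specimen holder.
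6. Moving toward the apex, choose the last two consecutive sections that still show the right atrioventricular valve. In each, average ten measurements spanning each free wall.
7. Divide each mean by 2 × √(A/π), where A is that section's total area.

Run your extra hearts first, looking at the right wall before freezing and after cutting. A tear before freezing calls for a smaller injection and a search for dissection damage. For one that appears only afterwards, try less medium first. If a cavity collapses, rule out leaks before adding more. Once you have intact walls and clear cavities, use that fraction for both populations and compare their scaled right wall thicknesses.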